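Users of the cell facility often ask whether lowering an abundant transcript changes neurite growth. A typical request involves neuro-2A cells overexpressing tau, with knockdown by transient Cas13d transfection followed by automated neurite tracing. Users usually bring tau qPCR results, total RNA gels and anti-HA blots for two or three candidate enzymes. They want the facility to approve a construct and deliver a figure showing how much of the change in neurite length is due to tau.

1. **Keep every candidate, whatever its gel shows.** Collateral damage could itself change neurites, and rRNA bands can misidentify the safer ortholog. DjCas13d may leave perfect bands amid widespread expression changes, whereas hfCas13d can nick rRNA yet disturb far less. Falling Cas13 protein is also a poor guide.

2. **Give the enzymes identical backbones containing mCherry.** No guide targets it, so guide-dependent dimming signals collateral activity. Transfect tau and non-targeting guides in triplicate, matching spacers and using each enzyme's native repeat.

3. **Score retention at 48 hours.** At constant exposure, retention is (targeting − background)/(own non-targeting − background). Approve the value closest to one at comparable tau knockdown, since an inactive enzyme also looks clean. Assess the enzyme-by-guide term in a two-way ANOVA.

4. **Compare HA levels in control wells.** Dose can confound the ranking. If the dirtier enzyme is equally or more abundant, replace some plasmid with filler and repeat.

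5. **Resolve ties by triplicate RNA-seq before tracing.** The reporter has only limited validation, all with overexpressed targets, and a wrong choice could credit tau with an enzyme artifact.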